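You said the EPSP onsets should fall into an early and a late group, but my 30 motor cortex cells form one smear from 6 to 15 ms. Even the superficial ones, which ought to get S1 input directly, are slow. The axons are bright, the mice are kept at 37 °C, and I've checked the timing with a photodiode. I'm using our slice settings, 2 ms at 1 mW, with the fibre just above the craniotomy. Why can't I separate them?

My best bet is that you're underdriving the axons. Two clean groups was too strong a prediction, since direct and relayed onsets can overlap, especially with weak stimulation. A milliwatt that works in slices is attenuated in vivo by beam spread, dura, blood and tissue, so axons reach threshold late and variably, however bright they look. That would explain why even your superficial cells are slow.

The quickest test is a power series within one superficial cell. Measure output at the fibre tip, clear any blood, bring the fibre close, and interleave 1, 3, 10 and 20 mW at 2 ms, with about 20 sweeps each, 5 to 10 seconds apart. A direct response should shorten and settle within about 5 ms, with jitter below 1 ms. Relayed responses can shorten too, but usually stay later and more variable. Expect to need about 20 mW in a 400 µm spot. Go no higher once latency plateaus, since more light also recruits more local circuitry.

If that doesn't resolve it, I'd check these in order:

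- Your onset measure may be adding delay. Small, slow EPSPs cross a threshold late, so see whether the smear tightens when you average only down state sweeps and extrapolate the initial rise back to baseline. You can try this today on your 30 cells.
- You may be patching beside the main projection. S1 axons form a fairly narrow patch in motor cortex, and cells outside it may get mostly relayed input. Compare your recording sites with the fluorescence, and aim for its centre.
- The cortex may be cool. An exposed surface can sit several degrees below core temperature, slowing conduction and release. Measure the saline in the well and superfuse at 36 to 37 °C.

To set the cutoff, test roughly 15 cells with 1 mM surface TTX, confirming that current injection no longer evokes spikes. At 20 mW in vivo, direct EPSPs should persist without 4-AP while relayed ones vanish. Choose the predrug latency that best separates those groups, and use it for further cells under the same light.

If onsets remain continuous, don't force a boundary. Keep using TTX, or TTX plus 4-AP in slices if necessary. Keep the existing cells as evidence of functional input, but leave them unclassified.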